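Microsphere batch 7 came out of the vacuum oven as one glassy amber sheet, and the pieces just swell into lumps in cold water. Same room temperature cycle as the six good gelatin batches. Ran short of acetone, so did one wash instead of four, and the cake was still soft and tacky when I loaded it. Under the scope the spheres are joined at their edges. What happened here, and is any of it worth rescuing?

The spheres almost certainly fused because one wash left too much water in them. Acetone evaporates first under vacuum, leaving soft, wet gelatin that welds at every contact and dries to a glass. Cold water swells those joins without dissolving them.

You're unlikely to recover clean spheres, so I'd remake the batch. If it's uncrosslinked and unloaded, you can redissolve it at 40 to 50 °C, skim off any oil and re-emulsify it for a practice run. Otherwise, grind and sieve it if irregular particles are useful, but keep it out of comparisons with batches 1 to 6.

For batch 8:

- Go back to four washes in cold, fresh acetone, using about five to ten cake volumes each and resuspending fully for 5 to 10 minutes.
- Air dry a pinch before loading. It should fall into loose powder, so wash again if it smears or clumps.
- Spread the cake thinly and run your usual oven cycle.

If acetone runs short again, split it into several small washes, which remove more water than one large one, or finish with isopropanol or absolute ethanol. A tacky cake can also wait, sealed under solvent, until more arrives.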